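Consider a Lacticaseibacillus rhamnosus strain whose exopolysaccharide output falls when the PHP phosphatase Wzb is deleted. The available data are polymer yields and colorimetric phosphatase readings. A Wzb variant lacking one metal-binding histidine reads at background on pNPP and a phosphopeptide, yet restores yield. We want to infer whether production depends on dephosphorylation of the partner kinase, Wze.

The standard inference equates background readings with zero activity in cells, which wrongly assumes that a mutation impairs every substrate equally.

Below saturation, the phosphorylated fraction remaining is approximately F = exp(−kEt), where E is enzyme concentration, t is time, and k is catalytic efficiency for that particular substrate.

A blank pNPP reading limits only k for pNPP. Protein contacts might preserve k for Wze. Moreover, once kEt exceeds about three, the reaction is nearly complete, so even a slow enzyme can resemble wild type. Rescue is therefore compatible with catalysis.

It follows that we must measure F on phosphorylated Wze. Immunoblots give phosphotyrosine, P, and total kinase, K. Correcting for loading and enzyme-independent loss gives:

F = (P/K with enzyme) / (P/K without enzyme).

To expose residual activity, make Et large, using equal protein masses for two hours under conditions where wild type works. Test several mutants, especially alanine at the motif III catalytic arginine, and require F near one.

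Complement with a qualifying mutant, confirming folding and abundance. Failure implies that catalysis is probably necessary, whereas rescue with hyperphosphorylated Wze supports a noncatalytic contribution.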